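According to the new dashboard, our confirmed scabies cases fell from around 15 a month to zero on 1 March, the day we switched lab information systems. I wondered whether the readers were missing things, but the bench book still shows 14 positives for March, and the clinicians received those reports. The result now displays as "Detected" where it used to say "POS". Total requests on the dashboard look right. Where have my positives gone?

Your positives are almost certainly still in the lab system, but the dashboard is counting "POS" and doesn't recognise "Detected". Request totals look right because they don't depend on the result wording.

Ask whoever maintains the dashboard to trace one known March positive, checking these in order:

1. If the result reaches the dashboard's data but isn't counted, update the rule to accept both old and new values. Use the stored code, which may differ from the displayed word, and match it exactly, since "contains Detected" could also count "Not detected".
2. If the request arrives with a blank result, the new system probably holds results in a different field or under a new test code, which needs mapping.
3. If the result is present and matches the rule, check whether a filter expects an old status label such as "Final".

Once it is fixed, have the data reloaded from 1 March and check that it matches your 14 bench book entries, allowing for repeat samples from the same patient. Until then, use the bench book count and mark the dashboard figure as incorrect.

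Have them check other tests that used "POS" too, along with any automatic infection control or public health alerts, as those may have silently stopped on the same day.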